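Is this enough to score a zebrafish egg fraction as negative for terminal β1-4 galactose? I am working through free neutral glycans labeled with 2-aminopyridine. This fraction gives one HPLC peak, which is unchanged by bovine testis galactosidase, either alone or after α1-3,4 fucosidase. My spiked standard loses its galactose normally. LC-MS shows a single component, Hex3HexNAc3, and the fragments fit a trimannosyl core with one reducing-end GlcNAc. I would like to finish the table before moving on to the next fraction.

Yes, you can score it as absent.

The time to distrust an unchanged zebrafish peak is when it could contain a Lewis x antenna capped with another β1-4 galactose. That terminal galactose resists the bovine enzyme and stops α1-3,4 fucosidase from reaching the fucose, so both digests can come up empty while a normal standard works. Such a glycan needs hexoses beyond the three core mannoses, with two on each capped antenna, and it contains fucose too.

Your composition rules that out. Hex3HexNAc3 has three hexoses, and the trimannosyl core accounts for all of them. None is left over to be an ordinary galactose, let alone a second one on top of it. There is also no deoxyhexose, which explains why the fucosidase did nothing. Since the fraction contains a single component, the conclusion covers the whole fraction.

Enter "absent," citing the composition and the digest that agrees with it. You do not need another enzyme, a special standard, or linkage analysis for this one, so carry on to the next.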